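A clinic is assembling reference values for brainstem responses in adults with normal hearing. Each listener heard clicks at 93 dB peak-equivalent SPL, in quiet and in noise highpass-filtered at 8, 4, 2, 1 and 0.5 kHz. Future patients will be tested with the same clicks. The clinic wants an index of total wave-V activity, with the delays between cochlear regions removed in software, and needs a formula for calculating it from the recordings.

The scalp response is approximately a sum of regional contributions. Write it as R(t) = Σ r_k(t), where r_k is the click response of cochlear band k. Apical contributions arrive later than basal ones, so peaks in some overlap troughs in others, and the ordinary wave V understates the total activity.

Removing these delays can be done in the sound or in the analysis. Doing it in the sound, with a loud chirp, changes the contributions themselves. The base responds to intense low frequencies as well as high ones, and staggering them probably accounts for a smaller basal response, particularly when the spectrum favors the lows. Shifted click responses would then be a poor prediction.

Here, however, reference listeners and patients all hear the same click. Both drives reach the base together in every test, and the shifting happens after recording, where it cannot change any r_k. The usual stacking procedure therefore follows directly.

1. Let M(c) be the response in noise with cutoff c. The noise masks regions tuned above c, so M(c) contains the contributions from below it.
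2. Obtain the bands by difference. The highest is R − M(8), followed by M(8) − M(4), M(4) − M(2), M(2) − M(1) and M(1) − M(0.5). The lowest is M(0.5) itself.
3. Find the wave-V latency L_k in each band, and choose a common reference time T.
4. Move each peak to T and add, giving S(t) = Σ r_k(t + L_k − T). At t = T, this equals the sum of the band peaks.
5. Measure S from that peak to the following trough. Since chance peaks also add when aligned, choose latencies from half the trials and measure amplitude on the other half.
6. Repeat for every listener to form the reference distribution, and keep the level, maskers and filters unchanged for patients.

The result is the requested index of click-evoked activity. It needs no chirp recordings and no correction for basal loss.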